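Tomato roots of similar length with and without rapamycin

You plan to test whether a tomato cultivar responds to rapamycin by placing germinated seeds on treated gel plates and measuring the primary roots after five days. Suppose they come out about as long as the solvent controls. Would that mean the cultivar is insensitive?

Interpretation: That result would show only that one dose had little effect on five-day growth. A brief slowdown followed by normal elongation can give nearly the same length as no response. This happens in wild-type Arabidopsis on Phytagel, where inhibition by 10 µM rapamycin ends within a day or two. In tomato, treat it as a risk to check.

Test: Set up treated and control plates with equal DMSO. Record tip positions on the plastic at the start and every 24 hours. Measure each new segment, and divide the treated mean by the same cultivar's control mean for that interval.

Action: If the values stay near 1 throughout, report no detectable root inhibition under these conditions. If they are steadily reduced, or fall and remain low, keep the final length as your measure. If they drop and then recover, the endpoint has diluted a real response, so report the time course. To compare cultivars in that case, confirm that the drop is substantial and reproducible, then try a common interval before recovery.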